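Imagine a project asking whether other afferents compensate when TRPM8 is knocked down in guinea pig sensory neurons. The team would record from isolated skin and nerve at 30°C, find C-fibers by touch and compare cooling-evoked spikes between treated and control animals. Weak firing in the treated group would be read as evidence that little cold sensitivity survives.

The measured output is a sum over sampled fibers, with each class contributing its number of responders multiplied by its mean spike count. Omitting a strong responder therefore costs more than omitting an ordinary one. In saphenous recordings from TRPM8 knockout mice, touch-based sampling can skip mechanosensitive cold fibers worth about three ordinary responders apiece. Treated guinea pigs might have such fibers too.

To expose a missing term, hold the filaments constant and change how units are found. With the bath at 33–35°C, search by touch, then carry ice slowly across the preparation just clear of the corium. Enclose promptly firing spots in a ring, establish single units and cool them to about 7°C over one minute.

To test the baseline, hold the unit constant and change the start. Run strong, adapting units from 34°C and 30°C in balanced order, rejecting 30°C for prevalence sampling if their strong response disappears.

Only touch selects units without reference to cold, so it alone supplies the responder percentage. Tabulate ice-positive filaments separately, and withhold judgement on compensation until the searches have been compared.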